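An RNA hairpin that matches no fly gene can still activate the energy sensor AMPK when expressed in fly neurons, possibly by occupying the gene-silencing machinery. Measured against flies with no hairpin, a real knockdown therefore seems to implicate its target gene.

Similarly, bringing a prime editor's DNA-nicking enzyme to a reporter gene can, by an unknown route, lower its protein without editing it. A control that never sends the editor there inflates the apparent efficiency. Both controls remove more than the property under test.

**Worked case**

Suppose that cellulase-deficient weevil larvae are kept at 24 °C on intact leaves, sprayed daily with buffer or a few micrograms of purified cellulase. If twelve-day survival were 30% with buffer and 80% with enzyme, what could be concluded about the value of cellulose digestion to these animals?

Buffer again withholds too much, so anything the molecule does besides cutting is scored as cutting. Like the hairpin or the bound editor, cellulase may act merely by arriving, in this case as food outside the cell walls. The preparation helps, but fifty points may overstate catalysis.

In pectinase-deficient leaf beetles, a trace of accessible protein, even boiled enzyme, partly restores survival, probably through nutrition. To check the suspicion in weevils, add verified inactive cellulase and albumin, each at the active enzyme's mass. Size the groups assuming intermediate survival, near 55%. Attribute to catalysis only the advantage of active over inactive enzyme, and take albumin's advantage over buffer as the benefit of protein itself.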